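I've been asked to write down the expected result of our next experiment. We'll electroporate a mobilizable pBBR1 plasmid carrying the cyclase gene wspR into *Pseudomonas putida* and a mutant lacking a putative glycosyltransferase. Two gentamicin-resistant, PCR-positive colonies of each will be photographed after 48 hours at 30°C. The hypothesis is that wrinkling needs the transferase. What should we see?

The easy answer is a wrinkled wild type and a smooth mutant. But the result we're hoping for is an absence, and it depends on a tool whose activity we never test in that strain. In any such design, failure of the tool counts as support for the hypothesis. A plasmid can keep its resistance gene and primer sites while its cyclase stops working, and wrinkles in the wild type say nothing about the copies that entered the mutant. So I could see the predicted picture even if the transferase is irrelevant.

Is such damage plausible? Electroporation has been reported to rearrange pBBR1 plasmids bearing a different cyclase gene, rup4959, which conjugation delivered intact. With no mechanism or rate known, I can't say that wspR will behave alike. My prediction is that a wrinkled mutant would count against the hypothesis, while two smooth clones would leave it open.

Triparental mating is the route to use for rup4959, and it's an inexpensive precaution here, so I'll propose it, with a pRK600 helper and selection on gentamicin plus 100 µg/mL nitrofurantoin. I'll score at least 50 exconjugants per strain. If the mutant is smooth, I'll sequence its whole plasmid, cure it by growth without gentamicin, and mate again for another 50. If the hypothesis is right, I should find an intact plasmid, smoothness the second time, and wrinkles once I complement the transferase.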